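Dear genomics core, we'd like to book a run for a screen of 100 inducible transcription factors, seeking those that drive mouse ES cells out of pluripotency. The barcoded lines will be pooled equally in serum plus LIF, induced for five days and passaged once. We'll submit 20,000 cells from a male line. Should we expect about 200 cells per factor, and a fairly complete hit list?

Thanks for the details. Your estimate assumes that a mixture keeps its proportions for days after you perturb it. If the perturbation disadvantages the cells that respond, they are steadily displaced, and a late sample understates the effect. The same happens after deleting a gene that mouse sperm precursors need: the deficient cells die, leaving mostly cells that escaped deletion.

Your differentiating cells are the ones at a disadvantage, and the undifferentiated lines will fill the space. Expect plenty of cells for inactive factors and few for many potent ones. A line losing one doubling per day falls to a thirty-second of its relative abundance by day 5. You might detect nearly every barcode and still lack the numbers to call your best hits.

Please book for about 24 hours after induction instead. That is long enough, because potent factors reshape the transcriptome within 12–24 hours even in serum plus LIF. Slower division and death then erode their numbers, so that waiting just three days selectively loses them. If you can pay for a second run, put it near 72 hours to pick up slower factors, and keep every early hit on your list whether or not it reappears.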